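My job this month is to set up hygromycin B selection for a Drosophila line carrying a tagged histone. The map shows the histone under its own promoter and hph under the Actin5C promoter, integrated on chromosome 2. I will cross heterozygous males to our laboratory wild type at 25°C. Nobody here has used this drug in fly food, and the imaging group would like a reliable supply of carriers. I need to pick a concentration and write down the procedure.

Seeing hph makes me check what drives it. When the promoter is Hsp70, basal expression can be too low to protect carriers from hygromycin, and repeated 37°C shocks during development may be needed. Here it is Actin5C, which is constitutive and not a heat shock promoter. Warming the vials should bring no benefit, so an ordinary dose titration at 25°C is the right approach.

1. I will dry 8 mL of food per vial overnight and make about 20 holes, each three-quarters of the way down.
2. Each vial will receive 160 µL of aqueous hygromycin B at 50 times its final concentration, followed by 48 hours of soaking. The series will span a broad range and include water alone.
3. For each concentration, I will set four vials of the intended cross and four of our wild type alone. Using our own background matters because its sensitivity determines how much drug is enough.
4. Three pairs will go into each vial on day 0. They will stay at 25°C throughout, and I will clear the parents on day 7.
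5. I will collect and count adults through day 21 so that slow developers are included.
6. For each cross, I will divide the number of adults on drug by the number on water.
7. I will choose the lowest concentration that kills all wild-type offspring without appreciably reducing carrier survival, and check the survivors by PCR.

Half the offspring of the intended cross inherit the construct, so I am aiming for relative survival near 50%, with every survivor a carrier. A much lower value would send me back to check for excess drug, while PCR-negative survivors would point to too little drug or uneven soaking. Once a concentration passes both checks, I can scale up under those same conditions.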